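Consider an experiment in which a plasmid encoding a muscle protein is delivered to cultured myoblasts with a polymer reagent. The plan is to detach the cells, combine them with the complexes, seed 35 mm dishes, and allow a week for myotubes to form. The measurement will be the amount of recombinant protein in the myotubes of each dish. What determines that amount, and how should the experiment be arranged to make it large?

Start by writing the measurement as a product:

Yield per dish = myotube mass per dish × recombinant protein per unit of myotube mass.

The first factor requires fusion, which requires healthy myoblasts in contact. A protocol therefore cannot be chosen on DNA delivery alone. In C2C12 cells expressing a myosin fragment, polymer transfection in suspension can leave both factors low, although the fusion defect rests on appearance and its cause is unknown. With other cells or reagents, this is a risk to check by comparing fusion and expression against attached transfection on day 7.

The second factor requires that complexes reach the cells, so liquid must cover them. Depth equals volume divided by area, and over roughly 9 cm², 400 µL averages only about 0.4 mm. Half that volume can lower expression, probably through incomplete coverage.

Finally, weigh the costs. Plating first adds almost nothing, while failed differentiation wastes a week. Unless your suspension protocol already works, transfect attached cells at about 95% confluence, replacing their medium with 200 µL serum-free DMEM plus 200 µL of complexes.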